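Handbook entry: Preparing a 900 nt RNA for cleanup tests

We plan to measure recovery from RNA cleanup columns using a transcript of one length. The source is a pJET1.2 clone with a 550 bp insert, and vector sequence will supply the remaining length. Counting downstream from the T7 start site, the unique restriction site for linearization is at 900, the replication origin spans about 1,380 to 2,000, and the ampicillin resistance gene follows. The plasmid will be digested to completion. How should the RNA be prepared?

The cut at 900 falls about 480 bp before the origin, so the polymerase runs off the template without reaching it. That position is worth checking whenever backbone supplies extra length. On a pJET1.2 derivative cut beyond the origin, roughly half of the T7 transcripts can end inside the origin. Here the origin remains on the linear DNA but lies outside the transcribed stretch, and the ordinary run-off procedure applies.

1. Digest the plasmid at the planned site. This cut defines the end of the RNA.
2. Run a little of the digest beside uncut plasmid on an agarose gel. Confirm that digestion is complete, because remaining circles would let the polymerase continue around the backbone.
3. Purify the linear DNA and dissolve it in RNase-free water. This removes the enzyme and digestion buffer. There is no need to remove the part carrying the origin, since it is not transcribed.
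4. Transcribe with T7 polymerase under the usual kit conditions. Nothing in this layout calls for a special temperature or buffer.
5. Treat with DNase and purify the RNA. Leftover template and free nucleotides would otherwise inflate the absorbance reading and distort the recovery figures.
6. Run an aliquot on a denaturing gel with an RNA ladder, as for any new preparation. Look for an intact band at about 900 nt.
7. Measure the concentration and freeze single-use aliquots, so that every column receives equivalent material.

This design needs no additional insert, change of vector or comparison of cut sites. Keep the cut at 900, make the RNA and proceed with the column tests.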